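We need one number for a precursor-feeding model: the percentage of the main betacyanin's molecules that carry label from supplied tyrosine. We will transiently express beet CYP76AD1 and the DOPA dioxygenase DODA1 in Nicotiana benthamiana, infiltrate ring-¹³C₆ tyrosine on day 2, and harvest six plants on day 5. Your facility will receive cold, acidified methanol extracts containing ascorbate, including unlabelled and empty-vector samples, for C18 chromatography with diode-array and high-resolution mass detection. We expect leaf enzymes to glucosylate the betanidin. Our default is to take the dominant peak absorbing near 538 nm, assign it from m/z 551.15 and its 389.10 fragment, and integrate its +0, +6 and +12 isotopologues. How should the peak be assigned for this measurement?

The assignment needs to be specific enough to count labelled carbons correctly. Tyrosine becomes DOPA, which supplies both halves of betanidin. Cyclisation to cyclo-DOPA keeps all six ring carbons, and DODA1 opens the ring without removing any on the way to betalamic acid. The expected species are therefore +0, +6 and +12, at m/z 551.15, 557.17 and 563.19. Diversion into betaxanthins or oxidation products lowers yield without invalidating the fraction measured in this pigment.

Glucosylation is less certain. Leaf enzymes could give the 5-O-glucoside, betanin, or the 6-O-glucoside, gomphrenin, and either can epimerise at C15. All share the parent mass and the 389.10 fragment, so the default cannot establish which dominates. However, they contain the same tyrosine-derived carbons, and neither sugar placement nor epimerisation should appreciably discriminate between isotopes. Identifying the isomer would not change the number.

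During extraction, hydrolysis and recondensation could exchange halves between molecules, but cold acid suppresses recondensation, which would also require dilute fragments to meet. Ascorbate limits oxidation, while decarboxylation or methyl esterification would remove all three isotopologues essentially equally.

At the detector, carbon-13 isotopologues effectively co-elute and share any ion suppression. Natural abundance contributes negligibly at +6 in a 24-carbon molecule, and the unlabelled and empty-vector extracts will expose interfering ions. If glucosylation fails, the mass check will reveal that too.

Proceed with the default assignment and describe the peak as a betanidin hexoside. For each plant, report 100 times the sum of the +6 and +12 areas divided by the sum of all three.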